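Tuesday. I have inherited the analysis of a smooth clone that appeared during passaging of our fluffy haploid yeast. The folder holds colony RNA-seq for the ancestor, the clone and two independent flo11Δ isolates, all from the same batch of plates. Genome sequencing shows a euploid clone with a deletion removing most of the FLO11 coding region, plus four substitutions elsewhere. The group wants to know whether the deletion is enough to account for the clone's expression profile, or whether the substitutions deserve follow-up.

Most people would begin by plotting the clone's fold changes against those of flo11Δ and reading agreement as a shared cause. Is there any reason for me to do otherwise?

There would be if I meant to attribute the overlap to smoothness. Removing FLO11 alters many genes that barely respond to loss of structure, so that claim would need a smooth mutant that keeps expressing FLO11. But this clone has lost the gene itself, and I am being asked what that loss explains. Everything that follows from it counts, whether or not it acts through colony shape. The knockout is the matching control, and I need no new strains.

I will calculate log2 fold changes against the ancestor, check that the two knockout isolates agree, and make the plot. I will also test the clone directly against flo11Δ. If the strong responders lie along the line of equality and no substantial differences remain, I will report that FLO11 loss is sufficient to reproduce the profile. Reproducible departures would justify following up the substitutions.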